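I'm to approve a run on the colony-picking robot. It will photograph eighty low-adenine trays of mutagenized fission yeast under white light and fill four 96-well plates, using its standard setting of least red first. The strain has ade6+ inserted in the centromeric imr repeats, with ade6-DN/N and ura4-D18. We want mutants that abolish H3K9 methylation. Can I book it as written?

The machine will sort on a surrogate and work inward from the extreme. That only succeeds if the target lives at the extreme. If it sits in the middle, an instrument will fill every available slot with other things, and do so very consistently.

The surrogate here is pigment, and I know of a close case where it misleads. With the reporter at otr1R, clr4∆ looks nearly white in ade6-m210 cells but can be clearly pink in ade6-DN/N cells. Chaperone and transcription mutants can be whiter, for unknown reasons. We have that second allele, so our 384 wells might fill before the robot reaches a single methylation mutant.

This is only a suspicion, since labs disagree even about otr1R, and we have a different insertion site and a camera doing the judging. One pilot tray should settle it. I'll grow the parent and clr4∆, both with our reporter and allele, for four days at 30 °C and image them at the run settings. If clr4∆ reads pink, I'll set upper and lower redness limits around it, because anything whiter can't be counted as a more complete loss. Picks will be restreaked beside the controls and confirmed by H3K9me2 ChIP at dg and tlh.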